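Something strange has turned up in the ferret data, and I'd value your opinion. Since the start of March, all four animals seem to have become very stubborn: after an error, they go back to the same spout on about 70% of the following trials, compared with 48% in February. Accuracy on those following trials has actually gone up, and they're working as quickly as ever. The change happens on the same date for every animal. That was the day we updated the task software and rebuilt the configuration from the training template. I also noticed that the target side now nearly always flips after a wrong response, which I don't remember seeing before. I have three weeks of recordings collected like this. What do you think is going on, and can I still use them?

The new configuration is almost certainly rewarding them for going back. With two spouts, flipping the target after an error puts it at the spout they just chose, so repeating is correct. I suspect an inverted correction or anti-bias rule from the template, since ordinary correction trials keep the target where it was.

1. Confirm it in the logs. Post-error flips should be near 50% in February and near 100% in March. Compare the two configurations, including whether "repeat" refers to the target or the response.
2. Save the March configuration, restore random sides, and test with deliberate errors. If flips persist, roll back the software.
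3. Track repetition afterwards. An immediate return to about 50% suggests they were following the stimulus, while a gradual decline means they learned the rule. Allow it to settle before collecting more.

Much of the data should be usable. Exclude post-error trials from your main analyses, check that targets after correct trials were random, and compare psychometric curves on those trials with February's. If they match, pool them with a term for period and report the change.

Sensory responses in any neural recordings are probably fine on the retained trials. For questions about error processing, trial history or expectation, I would collect fresh data, because errors predicted the next target throughout those weeks.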